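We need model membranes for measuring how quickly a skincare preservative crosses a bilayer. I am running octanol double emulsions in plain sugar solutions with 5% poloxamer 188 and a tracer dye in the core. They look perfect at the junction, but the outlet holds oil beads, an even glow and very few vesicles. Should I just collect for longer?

That picture arises when vesicles tear while shedding octanol, spilling their tracer, so longer collection mostly adds debris. Without glycerol, 5% poloxamer can cause this, although other labs routinely get intact vesicles and the difference is unexplained.

Run small batches at 5% and 0.1% w/v outside, label the membranes, and count vesicles retaining dye. If they now survive but keep oil caps in your salt-free solutions, try about 1 mm/s in a channel slightly shallower than the droplets, richer or more anionic lipid, or a one-minute spin at 2,000 × g. Support for those fixes is limited to one setup.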